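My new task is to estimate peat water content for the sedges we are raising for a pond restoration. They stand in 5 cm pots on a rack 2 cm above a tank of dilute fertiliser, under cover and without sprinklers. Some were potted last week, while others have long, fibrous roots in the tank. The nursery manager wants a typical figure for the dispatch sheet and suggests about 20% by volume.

That might suit the newest plants, but I need to see what spans the gap. Fibrous roots can stick together when wet, and a cord of only three can draw up enough liquid to keep a small pot over 70% water. The suggested figure could be about 50 points short for those pots. Age alone won't identify them, since long roots don't always join.

I'll use a mirror under the rack, because pulling pots out could form cords that weren't there. Each pot goes down as having no roots in the liquid, individual roots, or a continuous wet cord. From each category, including young and established plants, I'll weigh the peat fresh and after oven drying. Grams lost divided by pot volume in cubic centimetres, times 100, gives the percentage.

The sheet should show how common and how wet each category is, and whether roots connect it to the tank. My expectations come from sparse evidence in a different plant, so I'll also spread a few cords apart and watch whether those pots dry compared with the rest.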